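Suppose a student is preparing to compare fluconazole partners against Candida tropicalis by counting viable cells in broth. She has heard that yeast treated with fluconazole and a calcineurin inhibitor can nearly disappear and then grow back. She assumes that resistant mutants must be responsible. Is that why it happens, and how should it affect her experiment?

The regrowth is well established in Candida albicans in rich medium. Fluconazole with cyclosporin A matches fluconazole with brefeldin A at 24 h, but only the brefeldin pair still suppresses the culture at 72 h. The explanation is unsettled. Survivors might acquire resistance that does not need calcineurin, or the inhibitor might be too dilute or lose its activity.

A late count reveals the failure whatever its origin, and adds little work in a related species. The student should therefore plate washed samples from replicate cultures on drug-free agar at 0, 24, 48 and 72 h, and order the partners, at the doses tested, by the last count. Where colonies remain, rebound equals log₁₀(72 h count) − log₁₀(lowest count).

When rebound exceeds replicate scatter, she should put the survivors and the parent strain into fresh drugs side by side, at the original density and doses. If the survivors die again, drug loss or temporary adaptation is likely, and redosing is the first thing to try. If they grow while the parent dies, resistance or lasting adaptation is likely, and she should try a different partner.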